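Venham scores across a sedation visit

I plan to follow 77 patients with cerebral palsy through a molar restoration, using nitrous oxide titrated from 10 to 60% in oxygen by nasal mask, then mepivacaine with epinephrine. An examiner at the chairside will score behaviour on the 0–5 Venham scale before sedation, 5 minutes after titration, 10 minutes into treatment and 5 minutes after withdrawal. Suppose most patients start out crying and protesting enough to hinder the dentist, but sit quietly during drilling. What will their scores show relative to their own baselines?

Crying and protest that hinder the dentist correspond to about 3 on the Venham scale, or higher if the procedure is disrupted, while sitting quietly scores 0 or 1. The examiner knows that gas is being given, so could expectation produce the improvement? It might tip a borderline rating by a point, but the scale is anchored to visible actions, and obstructing treatment is hard to confuse with sitting still through drilling. The change is too large for that bias to explain. Most patients will therefore score clearly below their own baselines during treatment, falling by roughly two to three points to 0 or 1.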